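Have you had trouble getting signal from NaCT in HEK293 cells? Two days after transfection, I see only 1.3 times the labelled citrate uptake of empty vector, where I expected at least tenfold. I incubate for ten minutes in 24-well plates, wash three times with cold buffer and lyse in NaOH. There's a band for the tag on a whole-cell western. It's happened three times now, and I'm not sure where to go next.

My best bet is that too little NaCT is reaching the surface, since a whole-cell western also counts protein stuck in the ER. Check the uptake buffer first, though, because that is quicker to fix.

1. Surface expression may be poor. Stain for the tag or do surface biotinylation, and check with GFP that at least half the cells are transfected. If the protein is internal, try an untagged construct or move the tag to the other end. Sequence the insert if you haven't already.

2. The buffer may be limiting uptake. NaCT needs sodium, and calcium and magnesium complex citrate. Use 140 mM NaCl with HEPES at pH 7.4 to 7.5, keep divalents at or below physiological levels, and run at 37°C after rinsing off the medium.

3. Background may be hiding transport. Count a cell-free well and a zero-time well. If either approaches your empty vector counts, improve the washing, and if everything is near the counter blank, add more label. Start with about 2 to 20 µM total citrate, and neutralise the NaOH before counting, since alkali can cause chemiluminescence.

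4. Transfected cells may be washing off. Use poly-D-lysine plates, pipette gently and normalise to protein per well.

For the next run, compare NaCT and empty vector in sodium buffer, in buffer with NMDG replacing sodium, and in sodium buffer plus 10 mM LiCl, at 2, 10 and 30 minutes. Stain spare wells alongside. Lithium stimulates human NaCT severalfold at low citrate, but does not help the mouse or rat protein.

Sodium-dependent uptake above empty vector means the transporter works and you need more expression or less background. High, flat counts in every condition point to carryover or counting artefacts. No extra uptake, together with internal staining, points to trafficking.

If it stays flat, request a validated untagged construct and run HepG2 cells, which express NaCT natively, to check the assay.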